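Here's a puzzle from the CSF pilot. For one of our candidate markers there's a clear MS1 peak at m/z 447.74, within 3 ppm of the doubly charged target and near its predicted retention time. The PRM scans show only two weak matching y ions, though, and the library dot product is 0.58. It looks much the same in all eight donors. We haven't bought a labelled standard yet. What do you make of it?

It's probably a different peptide. In CSF, accurate mass and predicted retention are weak evidence, and a clear precursor should give a much better match than 0.58. Consistency across donors fits any common background species.

Check that the isotope spacing is 0.5, that 447.74 is monoisotopic, and that both y ions coelute exactly with it. Then search the full MS2 spectrum, since strong unexplained fragments may identify the interloper. If the precursor survives largely intact, raise the collision energy. If mostly small fragments remain, you may be overfragmenting. On a Q Exactive Plus, arginine-terminated peptides this size often do best at direct CE 10 to 12, well below NCE 27, so try reinjecting there.

Your target could still lie underneath, so buy a crude heavy standard and look for coelution with matching fragment ratios, using a 1 m/z window and longer fills. Meanwhile, leave this peak unquantified and try two other peptides from the protein.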